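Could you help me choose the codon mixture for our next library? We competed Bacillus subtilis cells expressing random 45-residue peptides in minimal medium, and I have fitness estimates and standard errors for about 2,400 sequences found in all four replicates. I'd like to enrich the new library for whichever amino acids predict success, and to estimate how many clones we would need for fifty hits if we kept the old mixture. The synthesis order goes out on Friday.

The usual approach would regress fitness on composition across all 2,400 rows, but those rows may not be independent. Library construction or mutation during growth can turn one founder into many near copies, all present in every replicate. A successful family occupying a fifth of the data would make its incidental composition look like a design rule, and you would pay to synthesize that accident.

First, find out whether your pool has such families. Plot pairwise Hamming distances, counting changes in the constant flanks and switching to edit distance for unequal lengths. Unrelated pairs should center on L(1 − Σp²), with L random positions and residue frequencies p, or about 42 mismatches for you. Apply single-linkage clustering at successive cutoffs and settle where the groups stop changing. If they never do, read the alignments and carry several cutoffs through the analysis. Record each family's size and share of the hits. If every sequence stands alone, use the original rows.

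Next, estimate yield. Take the member with the greatest precision, w = 1/SE², from each family, regardless of its fitness. Your hit rate h is the number of these that rise significantly divided by the number of families. Calculate a binomial interval from those counts, and record both sequence and family totals. Expect to need about 50/h detectable independent clones, and repeat that calculation at both interval limits.

Then fit composition with a random effect for family. Obtain R² from family means, Σwx/Σw, each weighted by Σw. Because many singletons shrink the mixed model's residuals, change the codon mixture only for effects that also hold with one representative per family.

Finally, budget for extra transformants. Your rate covers only families abundant enough to detect, which probably favors less harmful peptides. Hits have merely outgrown the pool average, so test some against an empty vector before calling them beneficial.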